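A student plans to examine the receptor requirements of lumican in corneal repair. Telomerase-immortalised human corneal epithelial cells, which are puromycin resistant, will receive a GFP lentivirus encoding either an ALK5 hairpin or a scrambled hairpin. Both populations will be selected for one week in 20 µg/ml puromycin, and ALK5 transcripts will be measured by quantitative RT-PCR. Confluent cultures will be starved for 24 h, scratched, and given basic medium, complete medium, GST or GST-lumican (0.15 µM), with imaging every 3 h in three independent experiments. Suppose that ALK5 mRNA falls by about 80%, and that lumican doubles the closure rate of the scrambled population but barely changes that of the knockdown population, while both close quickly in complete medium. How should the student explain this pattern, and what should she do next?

The selection step needs attention because the cells are already puromycin resistant. Untransduced cells may survive even 20 µg/ml, so survival cannot be taken as proof of infection. That would matter if a large untransduced fraction remained and concealed the phenotype. Here, however, ALK5 mRNA falls by about 80% across the whole population. Even with complete silencing in each infected cell, that requires roughly 80% of the cells to carry the hairpin. Transduction was therefore efficient, whatever the drug contributed. Any remaining normal cells would tend to preserve the lumican response, and the scrambled population received the same drug exposure.

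A second possibility is that the knockdown cells are simply too unhealthy to move. Their rapid closure in complete medium argues strongly against a defect large enough to erase a twofold response. Similar closure rates for the two populations in basic medium would strengthen that argument, while the GST arm accounts for the tag.

A single hairpin could also silence another gene needed for the response, which a scrambled sequence cannot exclude. This is less likely than an effect of the measured ALK5 loss, but it is the main alternative worth testing.

The student should conclude that lumican-stimulated closure depends on ALK5, the type I TGF-β receptor, while complete medium supplies other signals that bypass this requirement. The pattern does not establish direct binding, since ALK5 could instead provide a necessary supporting signal. Next, she should confirm the result with an independent hairpin or hairpin-resistant ALK5 rescue, and verify loss of receptor function through TGF-β-induced Smad2 phosphorylation. An inhibitor such as SB431542 would test the need for kinase activity, and a binding assay against GST alone would address direct interaction. GFP can be used to check or sort future populations, but the present experiment need not be discarded because of the selection step.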